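Anyone preparing frozen brain for laser capture might assume that ethanol and xylene will extinguish a fluorescent cell outline, and settle for marking nuclei. But reporters fused to proteins that span the membrane repeatedly stay visible. Soluble ones disappear, probably because nothing stops them leaking out.

In expansion microscopy, tissue is digested with protease and swollen in a gel. Applying antibodies again after digestion sounds pointless, yet can brighten insect brain sections considerably, possibly because recognisable fragments remain. In each field, writing off everything that undergoes a rough procedure means overlooking something still measurable.

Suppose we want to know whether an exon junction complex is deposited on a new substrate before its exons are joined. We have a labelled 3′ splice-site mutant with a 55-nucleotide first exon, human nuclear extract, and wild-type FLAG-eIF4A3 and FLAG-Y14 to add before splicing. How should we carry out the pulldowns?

Buffer choice raises the same temptation as solvent or protease: to protect the signal by avoiding the treatment. The deposited complex corresponds to the anchored reporter, and eIF4A3 merely recruited to the spliceosome corresponds to the soluble one. Unlike the microscopist, we want the loose material gone. Mild buffer retains both, so recruitment could be mistaken for deposition.

The treatment that separates them has to be learned for this system, and it is 1% Empigen BB. Once MAGOH–Y14 has locked eIF4A3 around RNA, the complex endures this detergent with no crosslinking, and even the indirectly bound Y14 recovers RNA. Splice for two hours, divide each reaction, and give one half Empigen during binding and all washes. Deposition should yield a resistant band with both baits. Include a stalled version with a 15-nucleotide first exon, too short for deposition, which should come down only with eIF4A3 and only without Empigen.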